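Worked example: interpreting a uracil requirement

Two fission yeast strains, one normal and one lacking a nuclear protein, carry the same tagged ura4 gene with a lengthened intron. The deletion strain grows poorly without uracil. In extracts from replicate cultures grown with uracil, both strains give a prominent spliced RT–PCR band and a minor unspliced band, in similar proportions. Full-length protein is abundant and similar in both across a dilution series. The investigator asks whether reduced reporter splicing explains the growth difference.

These data do not support a splicing explanation. Matching lanes can mislead when a reporter splices so poorly that even wild type, although able to grow, yields almost no detectable product. A further decrease is then invisible, and a stronger reporter is needed. Here the normal strain gives prominent spliced RNA and abundant protein, so a substantial loss would have been seen. There is no reason to rebuild the intron.

The analysis proceeds in the ordinary way. For each culture, divide the spliced band intensity by the sum of the spliced and unspliced intensities. Normalize full-length protein to a loading control, using dilutions within the linear range. Report the mutant-to-wild-type ratios with their uncertainty, and conclude that no appreciable defect was detected for this intron under these conditions. Other introns may behave differently.

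The growth difference should then be investigated in its own right. Spot both strains on medium containing uracil to check general fitness, and repeat the selection with intronless ura4. Poor growth that persists without the intron points to a cause other than reporter splicing.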